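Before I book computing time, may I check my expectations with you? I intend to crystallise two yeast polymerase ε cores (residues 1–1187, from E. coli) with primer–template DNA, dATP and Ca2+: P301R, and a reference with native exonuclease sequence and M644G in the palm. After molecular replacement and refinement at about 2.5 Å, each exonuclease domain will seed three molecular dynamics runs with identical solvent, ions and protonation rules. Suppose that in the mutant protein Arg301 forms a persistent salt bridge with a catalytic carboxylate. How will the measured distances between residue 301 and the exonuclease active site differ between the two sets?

The two sets differ at residue 644 as well as 301, so any effect of M644G will not cancel. However, that substitution lies in the polymerase palm, a few nanometres from the exonuclease site, and is absent from the isolated domain being simulated. It could act only through the starting coordinates. To change the answer, it would have to displace the loop carrying residue 301 by several ångströms, and that displacement would have to survive equilibration. Differences of a few tenths of an ångström, comparable to coordinate error at 2.5 Å, are much more likely. Superposing the domains will readily check this.

Identical ion rules also need not give identical active sites, because arginine may alter Ca2+ occupancy, and bound metals exchange slowly in simulations. This could affect which carboxylate is available, so the starting metals should be recorded. Given a persistent salt bridge, though, it cannot remove the short contact.

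The measured atoms differ too. Arginine reaches roughly 6–7 Å from its Cα, whereas proline's ring stays within about 2.5 Å. A shorter side-chain distance therefore mostly reflects that extra reach, which is a real consequence of the mutation but does not show that the loop has moved. Measuring from Cα as well separates the two effects.

The mutant should show a shorter, narrowly distributed minimum side-chain distance, with guanidinium nitrogen to carboxylate oxygen at about 2.7–3.2 Å and below 4 Å in most frames. Pro301 cannot form that bridge and should remain farther from the same carboxylate, roughly 5–8 Å depending on the atoms chosen. Cα distances should differ much less, probably by about 1 Å or less. The M644G protein is a reasonable reference for this comparison, and there is no reason here to delay booking the time.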